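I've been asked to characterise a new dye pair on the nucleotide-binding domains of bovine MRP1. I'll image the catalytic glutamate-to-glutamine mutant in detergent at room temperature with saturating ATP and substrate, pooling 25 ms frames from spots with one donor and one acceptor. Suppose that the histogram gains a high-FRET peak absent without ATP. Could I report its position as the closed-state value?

Aggregates are the standard worry with high FRET, but selecting single dye pairs deals with that. What catches my eye is that I'm blocking one way out of a state, which achieves little if molecules can leave by another. This mutant does leave, by reversing closure, after about the same 30 seconds as wild type. If I needed minutes of unbroken closure, I'd have to compare it with vanadate-trapped wild type for occupancy and dwell time.

But I'm only locating a peak, and that requires just enough closed molecules. Under these conditions, active mutant spends about 80% of its time closed. A typical closure spans over a thousand frames, so transitions will hardly blur the value, and open intervals will fall in their own peak. I'll use the mutant as planned, fit the high-FRET peak and report its centre as the closed-state value.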